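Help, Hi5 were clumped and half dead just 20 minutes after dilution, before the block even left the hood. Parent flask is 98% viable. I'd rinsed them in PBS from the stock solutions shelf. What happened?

My best bet is that you picked up 10x PBS. It would live on a stock shelf, and osmotic shock fits such rapid death, with released DNA causing the clumps.

1. Check the label, then the conductivity if in doubt. Ordinary 1x PBS reads about 15 mS/cm, and concentrate reads several times higher.

2. If it is 1x, suspect a preparation error or detergent residue and replace it. Mammalian PBS is more alkaline and dilute than insect medium, but a brief rinse shouldn't kill half the cells.

3. If the PBS is sound, the spin or resuspension may have been too rough. Use 100 to 200 x g for five minutes and a wide-bore pipette.

To distinguish these, gently spin two samples of the parent, resuspending one in that PBS and one in medium. Dilute a third into the same medium without spinning, then check viability after 20 minutes. Death only in PBS implicates the bottle, in both spun samples the handling, and in all three the medium.

Discard the block, since the survivors won't express reliably, and reseed today from your healthy parent. Skip the rinse and dilute straight into room-temperature medium. If you need a wash, use medium for that too.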